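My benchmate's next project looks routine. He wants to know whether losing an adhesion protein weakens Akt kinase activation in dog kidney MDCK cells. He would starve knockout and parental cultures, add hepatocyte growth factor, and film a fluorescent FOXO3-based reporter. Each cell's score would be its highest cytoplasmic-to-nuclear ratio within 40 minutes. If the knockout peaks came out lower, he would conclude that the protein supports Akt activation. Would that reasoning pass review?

These ratios arise because phosphorylation sends the reporter out of the nucleus. The images record its location without identifying the kinase responsible. In starved MCF10A mammary cells given epidermal growth factor plus insulin, a FOXO1-based reporter is specific for Akt only after about an hour. His cells, stimulus and reporter all differ, so that delay cannot be assumed. A similar one would undermine every peak he scores, yet discarding early frames blindly could waste good data. He should test both lines as follows.

1. Pretreat starved cells for 30 minutes with vehicle, the working dose of the Akt inhibitor MK2206, or a several-fold higher dose.
2. Add growth factor and image every 5–15 minutes for 2–3 hours, alongside cells given medium alone.
3. If medium alone lifts the ratio, correct the handling and start again.
4. If the working dose erases the entire early rise, confirm with another Akt inhibitor, ipatasertib. If only the higher dose does, suspect underdosing and seek the same confirmation.
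5. If a rise persists through both doses or ipatasertib, score only after it subsides in inhibited cells. Measure phosphorylation of the Akt substrate PRAS40 to verify the blockade before blaming other kinases.
6. For later scoring, find the period in which each titrated inhibitor suppresses the response, and take each cell's median ratio over a window inside it.

If the early response fails and he still needs it, he can first try immunoblotting for phosphorylated Akt, giving up individual live cells.

*Does anyone know what causes the delay in the mammary cells?*

The explanation is unsettled. Other kinases might phosphorylate the reporter at first, or an opening burst of Akt activity might escape the inhibitors. Either way, a surviving rise cannot be assigned to Akt alone. He should run the test and use his peaks only if both drugs eliminate them.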